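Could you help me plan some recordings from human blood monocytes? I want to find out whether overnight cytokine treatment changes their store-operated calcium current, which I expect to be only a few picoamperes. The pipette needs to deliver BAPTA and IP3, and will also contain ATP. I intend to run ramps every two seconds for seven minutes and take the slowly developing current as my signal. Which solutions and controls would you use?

The familiar starting point is to replace chloride with a large anion, make the bath slightly hypertonic and subtract the earliest ramps. In mouse and human neutrophils dialysed with ATP, that falls short. A "swelling-activated" anion current grows over minutes despite the hypertonic bath, so early ramps cannot subtract it, and even gluconate has about a sixth of chloride's permeability. Those facts come from neutrophils, so check your monocytes before trusting a slow current.

1. Stay with conventional recording for now. Amphotericin perforated patch keeps the neutrophil anion current essentially absent, but it would not admit your BAPTA or IP3.

2. Exchange bath chloride and most pipette chloride for gluconate. If you prefer aspartate or methanesulfonate, they need the same check.

3. Set pipette ionic strength to 154 mM, counting the BAPTA and ATP salts. At a third of that strength, the neutrophil current is about four times larger.

4. Prepare control solutions with NMDG in place of permeant cations, including calcium, at the same osmolarity and ionic strength. Include 100 µM free zinc to suppress proton current. Gluconate binds zinc, so calculate the total accordingly.

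5. Record several treated and untreated cells in these controls, running your ramps from break-in for the entire seven minutes. Any growth shows that something would contaminate your signal, without telling you what it is.

6. If growth is negligible against a few picoamperes, proceed without a blocker.

7. Otherwise, repeat the control with 100 µM bath NPPB and with vehicle. That concentration inhibits the anion current in chloride. Carrying it over to gluconate is a matter of laboratory experience.

8. If NPPB removes the growth, restore your cations, leave out the zinc and test whether the drug spares the store-operated current.

If NPPB passes both tests, use it in both treatment groups. If it fails either, change to perforated patch and empty the stores with bath-applied thapsigargin.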